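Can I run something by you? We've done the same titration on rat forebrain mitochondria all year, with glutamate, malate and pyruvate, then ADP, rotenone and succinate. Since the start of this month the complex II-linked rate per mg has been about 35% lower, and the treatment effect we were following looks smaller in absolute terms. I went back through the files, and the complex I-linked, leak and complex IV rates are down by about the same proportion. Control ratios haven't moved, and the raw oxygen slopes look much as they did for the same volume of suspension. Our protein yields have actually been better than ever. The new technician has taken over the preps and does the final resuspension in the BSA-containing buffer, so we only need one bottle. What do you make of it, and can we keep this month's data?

Your mitochondria are almost certainly fine, and the protein assay is counting the BSA. That would explain the better yields, the unchanged raw slopes and ratios, and the same proportional fall in every rate, including your treatment effect. You should be able to keep the data once the normalisation is corrected.

To confirm it, assay the resuspension buffer alone at the same dilution as your samples, and ask the technician what was used as the blank. A 35% fall in rate means protein is reading about 1.5 times too high, so the buffer should account for roughly a third of the apparent concentration. If it accounts for much less (as 0.1% BSA would in a concentrated suspension), check fresh standards against the old ones, then look for extra non-mitochondrial protein carried over with the pellet.

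For this month's data, I would try these in order:

- Subtract the measured buffer contribution from each prep's protein concentration, allowing for the volume occupied by the pellet, and recalculate. Use the buffer's assay reading, because BSA gives more colour than most proteins, particularly in a Bradford.
- If you have frozen aliquots, measure citrate synthase in these and some earlier preps as an independent normaliser. Washing thawed samples and reassaying protein is less reliable because matrix protein leaks out.
- If neither is possible, use the control ratios, or express treated animals relative to controls from the same period.

Avoid multiplying everything by one factor, since the error is larger in more dilute preps. Corrected controls should land in your historical range. Even then, include batch in the analysis and report the correction, because BSA binds fatty acids and some drugs and can affect coupling, although your stable ratios argue against much effect here.

From now on, go back to BSA-free buffer for the final wash and resuspension, and freeze an aliquot of every prep. Splitting one prep between the two buffers would also let you check the correction directly.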